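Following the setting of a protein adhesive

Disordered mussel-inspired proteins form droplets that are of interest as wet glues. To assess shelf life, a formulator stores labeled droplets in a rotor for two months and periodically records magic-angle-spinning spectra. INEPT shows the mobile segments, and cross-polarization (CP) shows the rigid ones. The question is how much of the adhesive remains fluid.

Assign each signal its own curve, and let INEPT rise. Solid may appear within hours, yet INEPT can strengthen and sharpen for weeks, even after CP levels off. The remaining liquid protein probably tumbles faster, so raw areas can overstate how much is left.

At each age, measure the proton and carbon transverse relaxation times, T2H and T2C. Divide the area by exp(−tH/T2H − tC/T2C), where tH and tC are the respective total transfer delays. Experience across laboratories is mixed, so verify this behavior for each adhesive, and rule out cleavage and droplet dissolution.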